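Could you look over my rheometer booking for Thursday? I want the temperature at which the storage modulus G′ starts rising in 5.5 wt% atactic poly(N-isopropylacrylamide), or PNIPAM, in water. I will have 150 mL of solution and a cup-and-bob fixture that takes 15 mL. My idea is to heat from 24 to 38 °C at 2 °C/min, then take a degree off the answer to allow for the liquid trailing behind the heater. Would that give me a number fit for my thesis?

Heat at 0.2 °C/min and leave out the subtraction. With this solution in a cup and bob, the rise in G′, the elastic stiffness, appears at a lower recorded temperature at 1–2 °C/min than it does on a slow ramp. Taking off a degree would move you further from the slow-ramp answer. Not every lab gets the same result, so use Thursday to establish the direction and size of any shift on your instrument.

1. Divide the stock into 15 mL portions and load a fresh one for every run. That keeps earlier heating from being confused with an effect of rate.

2. Let each portion settle at 24 °C for the same time, with the cup covered to limit evaporation. Measure at 5 rad/s and 10% strain.

3. Run one portion at 0.2 °C/min and another at 2 °C/min, then repeat both. Each slow ramp takes 70 minutes and each fast one takes seven, so book about half a day including loading and cleaning.

4. Locate every onset by one rule, such as the intersection of the baseline with a tangent to the rise. Compare the difference between rates with the scatter between repeats.

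5. Look at the loss modulus G″, which describes the viscous response. In this system it has a dip on slow heating that vanishes at 2 °C/min, so you need slow curves if your thesis discusses that feature.

6. Accept the faster rate only if the onsets agree within scatter and everything you need remains visible. If they differ in either direction, slow down until the onset stops moving and the features return. For this solution the onset levels off at 0.2–0.5 °C/min, though the curve is already slightly displaced at 0.5.

Call the result the onset of stiffening, because gelation follows it by up to a few degrees. Put the unadjusted mean from your 0.2 °C/min runs in the thesis, with its scatter and the heating rate.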